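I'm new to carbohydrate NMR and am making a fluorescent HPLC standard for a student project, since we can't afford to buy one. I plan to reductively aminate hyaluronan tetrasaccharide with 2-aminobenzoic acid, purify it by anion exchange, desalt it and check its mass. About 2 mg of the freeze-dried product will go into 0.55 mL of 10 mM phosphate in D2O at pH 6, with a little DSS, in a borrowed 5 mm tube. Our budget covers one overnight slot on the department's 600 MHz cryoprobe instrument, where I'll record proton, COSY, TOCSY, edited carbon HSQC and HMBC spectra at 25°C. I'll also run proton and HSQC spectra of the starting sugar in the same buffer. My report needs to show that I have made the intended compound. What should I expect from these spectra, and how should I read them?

Assuming the usual tetrasaccharide with GlcNAc at its reducing end, your product is about 898 Da, giving roughly 4 mM. That should be ample overnight, even for HMBC.

Labelling opens that GlcNAc ring, so its α and β anomeric signals, near 5.15 and 4.7 ppm, should vanish. Water may hide the β signal, but the HSQC carbons at about 93 and 97 ppm will help. Three anomeric signals should remain around 4.4–4.6 ppm, with two acetyl methyls near 2.0 and four new aromatic protons around 6.7–7.9. Look for a new CH2 near 3.2–3.6 ppm, with its carbon near 46, opposite in phase to CH signals. An HMBC peak from those protons to the nitrogen-bearing aromatic carbon near 150 ppm is your best proof of attachment. COSY and TOCSY then trace each residue, and HMBC links them. Free dye is unlikely to fool you, since it would add a second aromatic set.

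It is tempting to attribute every other difference from the starting sugar to the label, but the tubes may also differ in pH. Your product brings about 12 mM of carboxyl groups, while 10 mM phosphate at pH 6 can absorb only about 1 mM of acid. If desalting leaves it partly in the acid form, the pH could fall enough to shift the aromatic signals and both glucuronic acids, especially H5, making a correct product look altered far from the label. I can't tell whether this will happen without knowing its salt form.

Before your slot, measure the pH of both samples after dissolving them, and adjust them to the same reading near 6 with dilute NaOD or DCl. Then run everything as planned, resting your identification on the mass, the lost reducing end, the three surviving anomeric signals and the CH2 link to the aromatic ring.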